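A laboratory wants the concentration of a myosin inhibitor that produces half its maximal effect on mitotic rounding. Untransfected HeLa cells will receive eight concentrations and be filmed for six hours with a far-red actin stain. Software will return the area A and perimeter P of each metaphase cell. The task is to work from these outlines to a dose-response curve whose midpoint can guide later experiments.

A hasty fit could report the concentration that suppresses stain-induced blebs as the concentration that affects normal rounding. To see why, follow how an outline becomes a number.

Circularity is C = 4πA/P². Suppose blebs lengthen the perimeter by a fraction b while leaving area unchanged. Then

C(observed) = C(true)/(1 + b)².

For illustration, b = 0.1 lowers circularity by 17%. The actual bias has not been measured.

SiR-actin can make b positive because it binds tightly and stabilises filaments. In HeLa cells, 100 nM can produce blebs and aggregates over six hours, and adding verapamil can produce blebs within one. Blebbing also depends on myosin, so b may vary with inhibitor dose d. Dividing by the untreated control leaves

observed ratio = true ratio × [(1 + b(0))/(1 + b(d))]².

The extra factor does not cancel and can shift the midpoint. We therefore need b close to zero at every dose, which leads to this procedure.

1. Choose SiR-XActin, which binds about 100 times more weakly and perturbs actin less. Use 0.5–1 µM, starting at 1 µM, without verapamil.
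2. Incubate for about two hours at 37°C. Labelling is half complete in roughly 20 minutes, so an exponential approach would be about 98% complete by then.
3. Do not wash. The signal leaves quickly, so prepare every inhibitor dilution in probe-containing medium.
4. Test the assumption about b, since the evidence is mainly the developers' qualitative observations. Over eight hours, compare stained and solvent-only cells in transmitted light at zero, middle and high inhibitor doses. Require similar circularity and blebbing, with no fluorescent aggregates or thickened fibres. Unchanged division timing is insufficient.
5. Using the lowest probe dose that passes and outlines most cells, collect the series and fit C(d) = C₀ + (C∞ − C₀)dⁿ/(EC₅₀ⁿ + dⁿ), where C₀ and C∞ are the plateaus and n sets the steepness.

Report EC₅₀ with its uncertainty across independent experiments.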